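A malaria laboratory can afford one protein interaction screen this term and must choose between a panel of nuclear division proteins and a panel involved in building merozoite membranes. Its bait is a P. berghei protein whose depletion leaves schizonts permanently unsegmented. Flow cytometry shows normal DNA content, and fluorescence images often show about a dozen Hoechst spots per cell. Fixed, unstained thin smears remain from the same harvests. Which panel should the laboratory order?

1. Most people would take a dozen spots as a dozen nuclei and order the membrane panel. Why is that premature?

The spots report chromosome segregation, which occurs within an unbroken envelope. The final nuclear division comes with segmentation, so these cells may never have completed it. The laboratory could be discarding the relevant panel.

2. What should be measured before ordering?

Stain the spare smears with Giemsa and count nuclear bodies, keeping Hoechst foci as a separate measurement. Aim for 100 schizonts per stain and condition from each of three independent harvests. For each stain, compare the fraction exceeding ten with that in controls, after checking that segmented controls score similarly both ways.

3. How should the outcome guide the purchase?

A shortage of Giemsa nuclei despite abundant foci favours the nuclear division panel. Losing only the last division should leave up to roughly two foci per nucleus. Normal counts by both stains favour the membrane panel. Support for this distinction is slim, and Giemsa may merge neighbouring nuclei, so image the envelope before spending the budget.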